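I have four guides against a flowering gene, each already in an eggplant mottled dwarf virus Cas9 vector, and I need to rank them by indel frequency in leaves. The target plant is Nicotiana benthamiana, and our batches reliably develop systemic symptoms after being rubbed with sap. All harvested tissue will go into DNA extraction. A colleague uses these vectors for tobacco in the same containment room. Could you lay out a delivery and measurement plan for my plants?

Inoculate your plants directly and compare the leaf indel frequencies as measured.

Grafting is useful when the target, such as tobacco, is hard to infect mechanically. In that case, tobacco goes underneath as the rootstock, and a healed N. benthamiana scion receives the inoculum. Your target already becomes systemically infected from rubbed sap, so a graft would add work and healing time without solving any problem.

1. Grow healthy plants of the same age under insect-proof containment, at 25°C with 16-hour days. Assign several to each guide, and keep a few as mock-inoculated controls.
2. Rub fresh sap from plants carrying the appropriate vector onto two leaves per plant, then rinse. Change gloves and tools between vectors.
3. Watch for systemic symptoms, allowing roughly two weeks, and record when each plant shows them.
4. Collect young, symptomatic leaves about a week later. Keep leaf position and time since symptom onset consistent, so that differences in infection are less likely to pass for differences between guides.
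5. Extract DNA from each plant separately. Amplify and sequence the target from each homeolog, including in the controls.
6. Calculate editing frequency as indel reads divided by total reads for each homeolog. Use the controls to judge background errors.
7. Rank the guides by their mean across plants, and show the individual values. Treat guides as tied when their difference is small compared with the variation between plants.

You do not need to discount these frequencies. When infected tobacco leaves are used to regenerate plants, the edited fraction tends to be only about half the leaf value, apparently because uninfected cells form shoots more readily. Your tissue goes straight into DNA extraction and never passes through that step. Editing in the leaf is the quantity you want, and the read fraction estimates it directly.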